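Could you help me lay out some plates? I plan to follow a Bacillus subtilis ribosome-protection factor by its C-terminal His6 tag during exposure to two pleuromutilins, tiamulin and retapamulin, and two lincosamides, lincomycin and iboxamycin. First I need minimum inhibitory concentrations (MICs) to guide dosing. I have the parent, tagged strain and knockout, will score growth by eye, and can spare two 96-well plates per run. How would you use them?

Start from the fact that one altered protein must substitute for the original under several conditions. Extra material near a binding surface can interfere with it, and the cost may become obvious only alongside a second challenge. For example, a dye-labelled protein can bind its partner in both of its usual orientations, yet lose one entirely after a mutation that would do little without the dye.

Your tag lies where the factor meets the ribosome, and each drug is a separate challenge. That contact may explain the tag's cost, though it doesn't predict which drug exposes it. Resistance can be normal for tiamulin and eightfold down for retapamulin, so testing one drug per class could lead you to overdose the cultures.

Keep all three strains on all four drugs, and save wells by giving each strain its own range of twofold dilutions. Centre the tagged range about fourfold below the parent's MIC, reaching at least 32-fold below. Repeat any difference of a single step. Some loss is tolerable for following expression, provided that every MIC remains well clear of the knockout's. Then choose doses from the tagged values, because even a quarter of the parent's MIC may stop growth.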